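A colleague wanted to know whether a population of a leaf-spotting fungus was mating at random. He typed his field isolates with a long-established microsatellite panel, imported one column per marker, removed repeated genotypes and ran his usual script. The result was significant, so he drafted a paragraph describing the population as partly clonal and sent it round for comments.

Counting each marker as its own locus is customary, but published markers sometimes overlap. In the *Lecanosticta acicola* panel, MD1 contains MD11 and MD6 overlaps MD10, so ten markers give at most eight independent loci. Such pairs are co-inherited and can raise the association index r̄d under random mating, even after clone correction. He should align his primers to an assembly, keep one marker per overlapping group, and then redefine genotypes, clone-correct and retest. His conclusion may stand, but it should hold whichever member he keeps.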